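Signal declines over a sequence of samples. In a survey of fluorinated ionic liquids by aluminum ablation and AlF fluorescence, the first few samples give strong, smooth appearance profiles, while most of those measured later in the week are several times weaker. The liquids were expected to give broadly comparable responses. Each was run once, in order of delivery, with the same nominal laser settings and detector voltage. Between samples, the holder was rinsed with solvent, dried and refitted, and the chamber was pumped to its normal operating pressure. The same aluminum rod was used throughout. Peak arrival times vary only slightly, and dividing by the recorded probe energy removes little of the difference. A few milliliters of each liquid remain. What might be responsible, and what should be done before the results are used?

The likeliest cause is a weakening aluminum plume as the rod becomes worn or the ablation window acquires a coating. Neither appears in the probe energy, and both can reduce yield with little change in arrival time. Because sample identity is confounded with run order, the results cannot yet be used to rank the liquids.

First rerun a fresh portion of an early, strong liquid with nothing else changed. If it is now weak, the apparatus or handling has drifted. Expose fresh rod surface, then check the ablation energy transmitted through the window and clean it, remeasuring after each step. If neither helps, check the probe wavelength against the AlF line and inspect the collection optics. Also try a new or thoroughly cleaned holder, since rinsing can leave surface-active residue.

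If the early liquid is still strong, run a weak one immediately afterward. A difference that persists belongs to the samples, reflecting either real chemistry or impurities in later deliveries. Check whether the deliveries were grouped by anion, because similar surface fluorine does not imply similar yield. Triflate can give roughly ten times less AlF than bistriflimide despite sharing its CF₃ groups, probably because other reactions compete. If the weakness follows the anion, confirm it with an independently sourced batch. Further drying and XPS would help check for impurities.

Once the response is stable, repeat the survey in random order and in duplicate, using small portions and bracketing each with a plentiful reference liquid. Report integrated yields relative to that reference, without converting them to fluorine coverage. Avoid correcting the original data with a fitted decline, which could erase real differences.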